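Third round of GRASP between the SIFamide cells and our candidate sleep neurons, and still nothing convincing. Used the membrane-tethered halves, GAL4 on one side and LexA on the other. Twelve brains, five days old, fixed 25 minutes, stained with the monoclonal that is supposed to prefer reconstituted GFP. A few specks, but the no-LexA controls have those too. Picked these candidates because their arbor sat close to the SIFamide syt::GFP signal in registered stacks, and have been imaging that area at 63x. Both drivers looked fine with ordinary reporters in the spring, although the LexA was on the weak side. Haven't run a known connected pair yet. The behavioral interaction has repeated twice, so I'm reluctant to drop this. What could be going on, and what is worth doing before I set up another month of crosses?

My best bet is that these cells make little direct contact. SIFamide can diffuse to its receptors, so your behavioral result could be right even with negative GRASP. Without a positive control, though, you can't yet trust that negative.

I would consider the causes in this order.

1. The signaling is nonsynaptic or indirect. Registration is only good to a few microns, whereas GRASP needs membranes to touch. Look up both cell types in FlyWire or the hemibrain, checking for apposition, synapses and intermediates. Peptide release won't appear in the synapse counts.
2. The LexA makes too little of its GFP half. Recheck it with a reporter at five days, verify the stocks, and stain for the large fragment with a polyclonal anti-GFP that recognizes it. If expression is poor, add a copy or use a stronger driver.
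3. Detection is failing. The specks are background, given your controls. Run a known pair, such as olfactory projection neurons and Kenyon cells, both unfixed and with your stain. Native signal without antibody signal implicates the staining, while no signal with either points to the stocks or imaging.
4. The contacts lie outside your 63x field. In peptidergic cells, syt::GFP may mainly mark dense-core vesicles and miss branches with clear-vesicle synapses. Rescan your slides wherever the two arbors meet, including SIFamide branches that had little syt::GFP.

This week, I would spend an afternoon on the connectome, look for SIFamide receptor (SIFaR) in expression data for your candidates, and try to borrow positive control flies. Repeat GRASP only if the anatomy supports contact and that control works.

Otherwise, spend the month knocking down SIFaR in the candidates, ideally with two RNAi lines, and asking whether the sleep effect of SIFamide activation disappears. Alongside that, image calcium or cAMP in explants while applying 1 to 10 µM SIFamide in about 1 µM TTX to suppress relayed activity. Include a trial with forskolin, since inhibition is easy to miss at resting cAMP.

A receptor-dependent response would support direct signaling better than GRASP could. If both tests are negative, pursue the intermediate neurons.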